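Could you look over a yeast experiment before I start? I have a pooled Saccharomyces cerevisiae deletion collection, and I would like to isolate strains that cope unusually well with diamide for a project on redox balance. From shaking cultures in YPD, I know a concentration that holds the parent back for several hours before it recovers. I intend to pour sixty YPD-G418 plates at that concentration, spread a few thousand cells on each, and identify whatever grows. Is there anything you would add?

I would add a small agar titration before you commit sixty plates. Cells sharing a flask can probably exhaust diamide together, whereas a single plated cell keeps receiving more from the surrounding gel. Your recovery curve therefore cannot tell you what permits a colony.

1. Call your liquid dose D. Prepare fresh plates at zero, D/40, D/20, D/10, D/7 and D/5, protecting the diamide from light and excess heat. A roughly tenfold reduction can suit heat-shocked Bacillus subtilis, but that is thin evidence for yeast, so include D/3, D/2 and D.
2. Plate the pool with the G418, handling and cell number planned for the full experiment.
3. Read at a fixed time suited to yeast, guided by the diamide-free control. Select the concentration giving well-separated colonies without satellites. Refine between neighbouring doses, because a twofold step may skip the useful range.
4. If only the control grows, reduce the diamide. Extra days give spontaneous mutants time to appear.
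5. Screen at the chosen dose, pick onto diamide-free plates, and confirm every isolate against the parent in liquid at matched density.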